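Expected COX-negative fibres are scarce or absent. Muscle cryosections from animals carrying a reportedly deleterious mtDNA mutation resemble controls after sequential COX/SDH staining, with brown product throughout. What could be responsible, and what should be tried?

Most likely the mutation isn't lowering COX enough in these fibres. Check these in order:

- Load may be below threshold, often 60 to 90%. Measure it in that muscle, then try older or higher-load animals, or heart and colon.
- The gene may spare COX. Complex I, complex III and ATP synthase subunit mutations usually stain normally, so assay the relevant complex.
- Excess brown product can mask partial deficiency. Try COX incubations of 10, 20 and 40 minutes, with fresh reagents and catalase.
- A failed SDH step hides the blue. Run SDH alone on an adjacent section.

The quickest staining check is a control section with cyanide or azide in the COX step, which should finish blue. If it does, try NBTx staining or COX1 and NDUFB8 immunofluorescence for subtler defects.

If nothing shows and the mutation was remade in another maternal stock, compare its whole mtDNA with the original's, since the defect might require a second, otherwise harmless variant.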